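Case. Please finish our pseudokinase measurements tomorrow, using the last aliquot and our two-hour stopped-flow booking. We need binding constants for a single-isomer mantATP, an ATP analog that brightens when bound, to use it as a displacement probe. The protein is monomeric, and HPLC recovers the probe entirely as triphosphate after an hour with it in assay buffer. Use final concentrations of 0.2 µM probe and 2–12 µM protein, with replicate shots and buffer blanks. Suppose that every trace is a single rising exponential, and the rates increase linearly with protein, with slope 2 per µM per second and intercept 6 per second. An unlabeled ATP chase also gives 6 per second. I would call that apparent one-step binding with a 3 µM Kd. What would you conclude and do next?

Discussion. Your numbers give 6 divided by 2, or 3 µM, so the question is whether anything could make that ratio misleading. Protein is in at least tenfold excess, and at the lowest concentration only about 0.08 µM of the 2 µM is bound. A 4% depletion barely disturbs the pseudo-first-order treatment. The series spans about 40% to 80% probe occupancy, which brackets the Kd and should give useful amplitudes.

Observed rates would run from 10 to 30 per second, with half-times of about 70 to 23 milliseconds. A typical dead time of one or two milliseconds loses little of that, and each trace finishes within a second, leaving little opportunity for bleaching. Replicates, blanks and the chase should fit comfortably into two hours.

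Hydrolysis could make the apparent off-rate reflect turnover and product release, but the probe survives an hour with the protein, whereas a binding event lasts about 170 milliseconds. Mixed mant isomers or interacting subunits could complicate the kinetics, but you have a single isomer, a monomer and single exponentials. The intercept is an extrapolation, yet the chase independently gives the same 6 per second. Substantial rebinding during the chase, or slow escape from a second bound state, would be expected to spoil that agreement.

A fast conformational step could remain hidden, which your word "apparent" already allows. Partly inactive protein would lower the slope, but nothing here suggests it, and it is no reason to divert the last aliquot.

I would agree with you, with good confidence, and run tomorrow's session as planned. If the traces come out as described, I will report apparent one-step binding with an on-rate of 2 per µM per second, an off-rate of 6 per second and a Kd of 3 µM, ready for use in the displacement work.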